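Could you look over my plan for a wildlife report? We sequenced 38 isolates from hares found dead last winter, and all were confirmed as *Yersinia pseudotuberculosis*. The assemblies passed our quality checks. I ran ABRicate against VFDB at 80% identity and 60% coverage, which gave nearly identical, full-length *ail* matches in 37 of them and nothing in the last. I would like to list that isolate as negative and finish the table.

A database screen finds a gene only when it resembles the stored reference closely enough to pass the cutoffs. Trouble arises when the reference is another species' divergent version. In *Y. enterocolitica*, your settings can miss *ail* in every carrier while still finding other virulence genes, probably for that reason. Negatives in that species need a same-species positive control and confirmation by annotation.

Your isolates, however, are *Y. pseudotuberculosis*, whose *ail* this screen detects. Your own matches show that the reference suits the organism, with plenty of room above the identity cutoff. You can finish the table as planned.

1. Score the 37 isolates with matches as positive.
2. Score the remaining isolate as "*ail* not detected". That wording allows for the ordinary possibility of a gap in a draft assembly.
3. State the species, the ABRicate version, the VFDB date and both thresholds in your methods.

There is no reason here to replace the reference or loosen the cutoffs.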